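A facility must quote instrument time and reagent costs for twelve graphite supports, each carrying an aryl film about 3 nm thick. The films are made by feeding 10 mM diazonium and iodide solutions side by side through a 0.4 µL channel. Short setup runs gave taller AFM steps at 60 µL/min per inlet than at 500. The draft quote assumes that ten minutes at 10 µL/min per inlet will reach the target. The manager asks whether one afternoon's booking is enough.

**1. Can the quote rely on the proposed flow?**

No. Making aryl radicals also makes iodine, which captures them. Where capture dominates, radical concentration is roughly production rate divided by k[I₂], with k near 10¹⁰ M⁻¹ s⁻¹. Slower flow lets iodine collect, so thickness can pass through a maximum and fall again. The supports might receive only a third of the promised thickness.

**2. Which flow should be costed?**

Residence time is volume divided by total flow, giving 0.2 seconds at 60 µL/min per inlet and 1.2 seconds at 10. The former is a reasonable starting point, although the optimum is poorly established and can shift with geometry. Compare 30, 60 and 120 using identical durations and AFM positions. Without that check, cost the job at 60.

**3. What should be booked?**

Extra thickness must come from time, and growth after the first layer is slow. Provisionally allow two hours per support, or 24 pumping hours altogether. At 60 µL/min, that uses about 86 mL of each solution. Measure one finished support before committing to the price.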